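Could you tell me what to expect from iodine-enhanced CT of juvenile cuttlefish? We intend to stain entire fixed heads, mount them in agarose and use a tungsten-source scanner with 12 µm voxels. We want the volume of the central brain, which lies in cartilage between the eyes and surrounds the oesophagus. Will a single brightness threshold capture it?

Your target is flanked by a pair of compact structures that may concentrate stain. Wherever two objects absorb X-rays heavily, the beam passing through them becomes more penetrating, and the space between tends to reconstruct too dark.

Iodine-stained fish lenses harden the beam in this way. Cuttlefish lenses evolved separately, so I can only suspect the same of them. If it holds, your threshold could drop real tissue and underestimate the volume.

Compare a stained intact spare with one whose lenses were removed beforehand. A dark band joining the eyes only in the intact head would justify removal throughout. In fish, both lenses come out before staining through small corneal-margin incisions, while the eye cups stay and the skull remains shut. Adapt that cut to the cuttlefish eye, freeing each lens without dragging on the optic lobe. Renew the stain regularly, and scan at each renewal to find your own timing.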